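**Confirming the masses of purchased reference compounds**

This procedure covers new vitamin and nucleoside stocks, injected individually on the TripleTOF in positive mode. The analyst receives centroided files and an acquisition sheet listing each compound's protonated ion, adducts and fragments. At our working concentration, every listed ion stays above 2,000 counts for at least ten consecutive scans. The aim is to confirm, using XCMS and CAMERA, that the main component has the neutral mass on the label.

1. Read the intensities on the sheet. The default centWave prefilter rejects traces without three scans of at least 100. In dilute or complex TripleTOF samples, this can strip away weak companion ions and leave CAMERA unable to infer masses. Here, all the ions we need pass comfortably.
2. Pick peaks with the usual `prefilter = c(3, 100)`, matching peak width to the column. Switching it off would add processing time and faint features that this check does not need.
3. Group with `groupFWHM`, mark isotopes, apply `groupCorr`, and annotate adducts. CAMERA derives a mass from two or more related ions, so they must share a group.
4. Overlay the extracted ion chromatograms of the assigned ions. This guards against a nearby impurity being mistaken for an adduct or fragment.
5. Compare the inferred mass with the expected monoisotopic mass and record the error. If no mass appears, inspect the grouping and adduct rules, since ions this strong cannot have failed the intensity cutoff.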